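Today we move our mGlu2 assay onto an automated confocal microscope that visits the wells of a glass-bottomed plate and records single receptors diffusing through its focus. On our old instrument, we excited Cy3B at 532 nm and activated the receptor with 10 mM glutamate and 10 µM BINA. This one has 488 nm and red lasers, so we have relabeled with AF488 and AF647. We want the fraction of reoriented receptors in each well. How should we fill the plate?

Most of you would copy the old recipe, since the pharmacology has not changed. But BINA adds fluorescent background at 488 nm. At 10 µM, it outnumbers a 50 pM receptor 200,000-fold, so even a faint glow can bury bursts.

Fill your activated wells with 1 µM BINA instead, and keep the 10 mM glutamate. That combination is reported to leave bursts distinguishable while fully reorienting the Venus flytrap domains. Use a tenfold weaker stock so that the solvent fraction stays the same.

The background evidence is qualitative and comes from one setup, so reserve protein-free wells with and without BINA. At working power, they should count well below your burst threshold, about 6 kHz for a 0.16 ms interphoton limit. For each condition and channel, subtract background rate times burst duration from the raw counts. Remember that subtraction cannot restore a burst you never detected.

Finally, take both doses back to the green instrument and confirm that your reorientation sensor gives matching active fractions.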